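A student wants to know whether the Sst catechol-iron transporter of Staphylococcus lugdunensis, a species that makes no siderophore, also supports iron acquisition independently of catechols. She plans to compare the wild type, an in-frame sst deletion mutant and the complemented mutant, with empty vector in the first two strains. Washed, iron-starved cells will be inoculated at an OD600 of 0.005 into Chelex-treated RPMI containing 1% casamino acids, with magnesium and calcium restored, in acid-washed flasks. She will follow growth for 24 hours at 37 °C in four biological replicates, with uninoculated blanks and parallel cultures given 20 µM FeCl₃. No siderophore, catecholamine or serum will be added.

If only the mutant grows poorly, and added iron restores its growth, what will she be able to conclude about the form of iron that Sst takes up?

A growth curve tells us whether cells obtain enough iron, while the form they take up depends on what that iron is bound to. To see how far the student can go, we should consider these two matters separately.

The link to Sst would be well supported. An in-frame deletion makes effects on downstream genes unlikely, and recovery on complementation argues against a second mutation. Empty vector controls for the burden of the plasmid. Washing, starvation and a small inoculum limit carryover, while restored magnesium and calcium remove two obvious side effects of Chelex. Rescue by FeCl₃ would then point to iron shortage over a general growth defect.

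It is tempting to continue by saying that no siderophore was made or added, so Sst must carry free iron. But consider what is in the flask. Ferric iron is barely soluble near neutral pH, and the traces remaining after Chelex treatment will largely be associated with other molecules. RPMI and casamino acids supply phosphate and abundant amino acids, and growing cells can release organic acids that also bind iron. Reducing compounds may convert some to the ferrous form. Any of these could affect what reaches the transporter.

Nor has she shown that catechols are absent. Casamino acids are a hydrolysate of biological material, and Chelex removes metals without reliably removing their organic ligands. Traces of catechol-like compounds, perhaps from tyrosine oxidation, are possible. We cannot say they are present, but when iron is scarce, very little ligand might suffice for a high-affinity transporter. The rescue does not settle this, because abundant iron can enter the mutant through other systems, and whatever rescues the mutant cannot be passing through Sst.

She could therefore conclude with reasonable confidence that Sst supports growth under iron limitation in this medium without added catechols. She could not identify the form of iron transported, or claim that uptake is independent of catechols. Free iron, a complex with another ligand and a trace catechol complex all predict the same curves. Distinguishing them would take a separate uptake experiment with defined iron complexes in a chemically defined buffer.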